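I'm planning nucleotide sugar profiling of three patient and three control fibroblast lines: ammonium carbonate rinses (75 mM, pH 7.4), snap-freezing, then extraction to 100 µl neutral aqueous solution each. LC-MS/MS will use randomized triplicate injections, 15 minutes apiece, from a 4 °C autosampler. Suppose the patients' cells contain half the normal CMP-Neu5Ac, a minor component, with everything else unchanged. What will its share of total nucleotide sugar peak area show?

Its share in the patients will be about half that in the controls. Because it's a minor component, losing half barely changes the total. If it makes up 2% of the control peak area, for example, the patients will show 1 part in 99, or 1.01%. The other sugars' shares will rise by only about 1% of their own values, which you're unlikely to notice.

I do think about stability with CMP-Neu5Ac, since it hydrolyses to CMP and sialic acid more readily than most nucleotide sugars break down. But that is mainly a problem with acid or warmth, and your extracts are neutral and at 4 °C. Six samples injected three times at 15 minutes each take just 4.5 hours, so I'd expect very little loss. To distort the comparison, the patient extracts would also have to lose a different fraction from the controls, and randomizing spreads the waiting time across both. Average the injections for each line, and you should see a patient/control ratio near 0.5.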